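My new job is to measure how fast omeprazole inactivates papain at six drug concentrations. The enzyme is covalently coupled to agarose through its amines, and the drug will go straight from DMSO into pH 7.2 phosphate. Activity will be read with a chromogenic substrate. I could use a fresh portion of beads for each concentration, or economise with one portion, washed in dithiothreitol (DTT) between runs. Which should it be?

Leaching is the usual objection to reusing beads, but covalent coupling should keep that small.

Reuse does assume that I know which bond I'm resetting, and that knowledge comes from another chemical environment. A reagent denied its normal trigger can react by a second route, whose product survives the reset. Here the trigger would be acid, which prepares omeprazole to form disulfides, and my buffer supplies none. If the wash fails, each run will inherit dead enzyme from the last. Measured against the original activity, later doses would look too potent, and soon I'd have no signal.

Unacidified omeprazole does leave reduction-resistant cysteine adducts on Giardia triosephosphate isomerase, probably joined by a carbon-sulfur bond at benzimidazole C2. DTT prevents further loss there, while activity and free thiols both stay down. I can't say whether papain follows suit.

So I'll use fresh beads each time. Before considering reuse, I'll take spare portions to about 75%, 50% and 20% activity, add 5 mM DTT, and follow them beside DTT-free and drug-free portions. Levelling off would show only that free drug had been quenched. I'll recycle beads only if they climb back to match drug-free beads given the same DTT.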